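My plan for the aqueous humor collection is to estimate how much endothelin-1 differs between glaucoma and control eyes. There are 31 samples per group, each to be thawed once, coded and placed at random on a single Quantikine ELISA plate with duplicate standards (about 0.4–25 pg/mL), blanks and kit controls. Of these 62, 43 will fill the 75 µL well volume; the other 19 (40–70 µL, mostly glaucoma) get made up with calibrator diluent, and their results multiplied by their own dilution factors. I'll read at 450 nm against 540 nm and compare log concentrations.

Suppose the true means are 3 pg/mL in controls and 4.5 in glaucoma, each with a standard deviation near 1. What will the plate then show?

The first quantity to check is the concentration actually reaching each well. Making 40–70 µL up to 75 µL gives dilution factors of about 1.07 to 1.9. At the greatest dilution, a typical glaucoma sample falls from 4.5 to 2.4 pg/mL and a typical control from 3 to 1.6. Even a low control at 1.5 pg/mL stays at about twice the bottom standard, and the highest samples remain far below 25. Neither end of the curve is a constraint. The 62 single sample wells, with roughly 20 to 24 for standards, blanks and controls, also fit on the plate.

The more serious possibility is that the response is not proportional to dilution. Because the diluted samples are mostly glaucoma, such an error would not cancel between groups. However, aqueous humor is a low-protein fluid, the dilutions are less than twofold, and the diluent is the one used for the standards. If about 15 glaucoma samples were diluted and each was biased by a fairly generous 10%, that group's mean would move by roughly 0.2 pg/mL, against a true difference of 1.5. Erasing the difference would require those samples to read roughly two-thirds too low, which is implausible for such mild dilution.

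Scaling up also magnifies reading noise, but an error of roughly 0.2 to 0.4 pg/mL adds little to a biological standard deviation of 1. The standard error of the group difference should be about 0.26 pg/mL, making the expected effect five to six times larger.

The plate should therefore show corrected means near 3 pg/mL in controls and 4.5 in glaucoma, with overlapping individual values but a clear group difference. The log comparison should give a ratio near 1.5, with a rough 95% interval of 1.3 to 1.8. Diluting the short samples as planned should not materially alter that result.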